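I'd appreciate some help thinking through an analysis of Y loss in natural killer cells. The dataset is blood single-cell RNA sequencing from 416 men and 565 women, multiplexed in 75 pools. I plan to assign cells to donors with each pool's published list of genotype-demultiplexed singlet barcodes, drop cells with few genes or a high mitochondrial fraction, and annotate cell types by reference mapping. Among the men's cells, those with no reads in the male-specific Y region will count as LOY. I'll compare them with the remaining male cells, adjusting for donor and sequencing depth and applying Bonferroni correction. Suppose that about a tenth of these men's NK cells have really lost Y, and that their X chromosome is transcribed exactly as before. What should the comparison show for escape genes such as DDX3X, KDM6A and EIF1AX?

Since men have one X, losing Y leaves the dosage of these genes unchanged, so any difference would have to come from how cells are labelled or counted.

Female cells are the obvious candidate, because they lack Y and express escape genes at up to roughly 1.5 times the male level. Genotype demultiplexing should make them rare, however. Even if 0.5% of your male-assigned cells were female, they would form roughly 3% of the LOY group and raise its expression by only 1–2%. Ambient female RNA reaches both groups within a pool about equally.

Dropout is more substantial. At roughly two to four Y molecules per cell, 2–14% of normal cells will show none, against 10% true loss. These cells are shallower, but your depth adjustment addresses that, and mixing two populations with identical X expression creates no difference. Removing Y transcripts also barely affects normalisation, since they make up well under 1% of counts.

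You should therefore see fold changes near one for DDX3X, KDM6A and EIF1AX, with none expected to pass Bonferroni correction. Their Y counterparts will be absent by definition. Checking that XIST stays at background in the LOY group is an easy confirmation of the donor assignments.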